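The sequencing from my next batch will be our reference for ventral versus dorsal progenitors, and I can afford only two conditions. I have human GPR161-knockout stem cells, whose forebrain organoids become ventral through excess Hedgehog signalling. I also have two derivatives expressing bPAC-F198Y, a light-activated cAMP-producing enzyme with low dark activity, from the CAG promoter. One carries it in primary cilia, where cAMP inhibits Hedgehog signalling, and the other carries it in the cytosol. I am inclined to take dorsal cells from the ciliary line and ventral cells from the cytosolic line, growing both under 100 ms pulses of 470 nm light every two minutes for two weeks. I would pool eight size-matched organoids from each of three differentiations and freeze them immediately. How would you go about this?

Your ventral sample depends on cytosolic cAMP staying away from the machinery that represses Hedgehog targets, so I would start with how far it travels. Even at a buffered diffusion rate of 30 square micrometres per second, cAMP crosses five micrometres in under a second, and the ciliary base does not exclude such a small molecule. bPAC stays active for roughly ten to twenty seconds after a flash, so your pulses could keep it producing for about a tenth of the time, through ten thousand cycles.

A cilium holds around 0.2 femtolitres, against several hundred for the cell body. A ciliary source is therefore greatly diluted on leaving, whereas a cytosolic source can readily fill the cilium. Phosphodiesterases can keep modest production local, but CAG drives strong expression, and around a micromolar of cAMP is enough to activate PKA. Because PKA promotes GLI repressor formation downstream of GPR161, your cytosolic organoids could also turn dorsal. Even if they stayed ventral, two weeks of CREB stimulation could contaminate the reference.

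Light penetration worries me less. Blue light fades over one or two hundred micrometres of tissue, but bPAC is very sensitive and early organoids are small, although deep cells might convert incompletely. The lamp is on for less than 0.1 percent of the time, totalling about seventeen minutes, so heating and photodamage should be minor. Pooling eight organoids cuts individual variation nearly threefold, but cannot correct a whole line adopting the wrong fate.

I would keep the illuminated ciliary line for dorsal cells and take ventral cells from the parental GPR161 knockout under identical light, since you already know its fate. I cannot be sure the cytosolic line would turn dorsal, but the risk is substantial and avoiding it costs you nothing. Keep your three differentiations, and before paying for libraries, check a little RNA from each pool for PAX6 and EMX1 against NKX2.1 and GLI1 to confirm that you have two distinct populations.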